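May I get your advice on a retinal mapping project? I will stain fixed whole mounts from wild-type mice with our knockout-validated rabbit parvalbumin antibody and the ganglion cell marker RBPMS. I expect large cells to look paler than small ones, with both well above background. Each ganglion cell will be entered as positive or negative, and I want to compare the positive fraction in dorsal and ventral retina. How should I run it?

Pale large cells need extra care when someone wants to conclude that they contain less protein. In parvalbumin reporter retina, large ganglion cells can be dim with one stain and bright with another, so claims about amount need independent confirmation. Those stains agree on which cells are positive, however, and that is all you are recording. A clearly labeled pale cell counts the same as a brilliant one. Your single validated antibody is enough.

1. Mark the orientation of each eye before dissection, and preserve it with an identifying cut in the retina.
2. Fix, permeabilize and block all retinas by your established protocol. Apply the parvalbumin antibody at its validated dilution, along with an RBPMS antibody from a different host species.
3. Wash, add cross-adsorbed secondaries with distinct fluorophores, wash again and mount with the ganglion cell layer facing the coverslip. Process a spare piece without primaries as your routine background control.
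4. Choose dorsal and ventral fields at matched distances from the optic nerve head, without looking at the parvalbumin channel.
5. Collect stacks through the whole ganglion cell layer. Use consistent settings that show the paler positive cells clearly.
6. Code the files to hide the region, and identify the ganglion cells in the RBPMS channel. Apply the same rule throughout for cells touching the field edges.
7. Score each cell against a fixed criterion based on background. Don't set the cutoff as a fraction of the brightest cell, which could discard real positives.
8. For each region in each mouse, divide the number of cells positive for both markers by the total number of RBPMS cells.
9. Compare the dorsal and ventral fractions as paired values, with the mouse as the unit of replication.

Go ahead with the rabbit stain, and report the percentage of ganglion cells that are parvalbumin-positive in each region.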